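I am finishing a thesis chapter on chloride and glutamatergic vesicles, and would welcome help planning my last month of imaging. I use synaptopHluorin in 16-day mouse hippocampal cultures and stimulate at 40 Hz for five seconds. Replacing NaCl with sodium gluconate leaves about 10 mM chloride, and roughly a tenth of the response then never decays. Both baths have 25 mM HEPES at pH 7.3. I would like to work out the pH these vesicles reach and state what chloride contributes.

Spend most of the month finding out whether that residual signal survives a change of buffer or substitute. Vesicles take up HEPES as they reform. This matters little in normal saline, but with little chloride it can decide where acidification ends. Having 25 mM in both baths therefore does not isolate a chloride requirement.

First, prepare six solutions by making chloride, gluconate and methanesulfonate salines with either 5 or 25 mM HEPES. Methanesulfonate contributes essentially no buffering. Gluconate contributes little on paper, but that is no reason to omit the comparison. Skip iodide, since many chloride pathways conduct it.

Second, introduce each solution just before the recording so that the cytosol changes as little as possible. Label with an antibody against luminal VGAT and treat positive boutons as a separate group, because this reasoning may not apply to them.

Third, express each trace as a fraction of its rise from baseline to the last stimulus, which allows for smaller responses after substitution. Fit P + (1 − P)exp(−t/τ) without fixing P.

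Fourth, time acidification itself. Flood the field with MES saline at pH 5.25 immediately after the train, image at roughly 5 Hz, and fit the fading of the fluorescence that escapes quenching. Repeat without stimulation to measure background and solution exchange. Controls should have a time constant near five seconds at room temperature.

Fifth, confirm with a late acid pulse that any plateau is internal. Then use f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))) and q = f(5.6) + P × [f(7.3) − f(5.6)] to obtain pH = 7.09 − log10(1/q − 1)/1.35. Your residual tenth would mean about pH 6.3 in that particular saline.

Finally, base the chapter on what all four low-chloride solutions share. The likely outcome is slower acidification throughout, with a plateau that depends on buffering. The evidence behind that prediction is slim, and your six conditions will test it. If all four retain a plateau, check retrieval and free calcium before arguing that chloride is essential.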